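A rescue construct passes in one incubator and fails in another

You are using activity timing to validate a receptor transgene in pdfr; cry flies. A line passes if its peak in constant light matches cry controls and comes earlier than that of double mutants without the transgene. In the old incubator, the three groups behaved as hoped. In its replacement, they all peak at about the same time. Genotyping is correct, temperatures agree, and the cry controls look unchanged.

Likely cause: The replacement may be brighter. Flies deficient in both CRY and PDF signaling still respond to light through the visual system, and the receptor mutant's late peak in dim conditions can move to control timing in strong light. That leaves nothing to rescue. Unchanged cry flies do not show that the incubators are equivalent, because their phase is nearly insensitive to brightness.

Remedy: Measure light at tube level in both chambers and note the lamp types. Then test all three groups near 30, 300 and 1,000 lux, with about 30 flies per combination and matched entrainment. Score fitted peaks on day two, as unrescued rhythms soon deteriorate, and keep recording through day nine for period and rhythmicity. Compare circular means with the cry group at each setting, using bootstrap intervals, and confirm in a second series.

Interpretation: A working transgene should keep phase near control values across the range, including where unrescued flies diverge. Settings where all groups coincide are uninformative. Exact phases vary among stocks, so establish the useful range with your own lines.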